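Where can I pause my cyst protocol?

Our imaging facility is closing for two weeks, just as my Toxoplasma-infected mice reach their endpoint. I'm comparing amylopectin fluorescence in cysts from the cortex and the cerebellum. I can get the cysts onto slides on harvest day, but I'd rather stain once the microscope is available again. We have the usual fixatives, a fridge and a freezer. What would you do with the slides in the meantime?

Use the fridge. Give them half an hour in 4% paraformaldehyde made up in phosphate-buffered saline (PBS), then leave them submerged in PBS at 4 °C. Handle both regions alike.

Dropping them into methanol at −20 °C for the fortnight sounds safer for a sugar polymer, but amylopectin doesn't wash out the way glycogen does. You'd get fainter periodic acid–Schiff fluorescence, making both regions look depleted even if their order held.

That advice rests on qualitative evidence, with no known storage limit. When the facility reopens, check fresh against stored slides from a single prep.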